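A brain imager would naturally assume that, once bad frames are deleted and results no longer correlate with average head motion, the data are sound. But that average ignores the deleted frames. Estimated connections between brain regions can still depend on how much of each person's scan was cut.

A microscopist might likewise trust a nearly empty electron microscope grid, and decide that the protein vimentin assembles poorly in zinc. An unwashed glass slide reveals large bundles, which probably never stay on the grid. The mechanisms differ, but both observers are judging from leftovers without accounting for the losses.

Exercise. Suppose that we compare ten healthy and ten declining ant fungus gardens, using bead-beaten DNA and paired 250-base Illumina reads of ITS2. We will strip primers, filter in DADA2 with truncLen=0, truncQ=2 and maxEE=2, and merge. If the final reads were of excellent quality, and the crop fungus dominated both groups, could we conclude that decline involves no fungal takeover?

Solution. Both reassuring observations would be made after unsatisfactory data had been removed. Survivors of a quality test always look good, and they are representative only if every kind of input had a similar chance of passing.

Each garden is like one person's scan, with read pairs for frames. An invader with failing reads would resemble the bundles, plentiful in the sample and missing from the picture. The crop fungus would fill the table by default, and we would wrongly dismiss a takeover.

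The conclusion is therefore unsafe. In some fungi, including Trichoderma, ITS2 quality collapses in mid-read, and filtering and merging can remove almost every pair. Divide merged counts by raw counts for each garden. An imager may exclude people with heavy losses, but here that could exclude the infected gardens, so rescue the reads instead. Apply paired-end Trimmomatic with SLIDINGWINDOW:5:20 to all twenty before filtering, relearn error rates, and merge again. List newly detected genera, and compare them with cultures or visible growth.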